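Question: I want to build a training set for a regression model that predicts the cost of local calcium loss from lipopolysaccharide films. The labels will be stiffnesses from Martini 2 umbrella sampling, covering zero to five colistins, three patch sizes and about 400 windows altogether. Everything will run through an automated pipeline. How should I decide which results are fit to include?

Best answer: Each label compresses many forced simulations into one number, on the assumption that they all describe the same kind of material. When forcing changes the material's state in some cases, that number changes meaning. If the change also correlates with an input, a regression learns it as a real trend, and held-out data from the same pipeline will agree.

Colistin loading is such an input. Martini 2 headgroups can freeze on losing calcium, sugars, ions and water together, and higher loadings freeze after smaller losses. Your model could learn that colistin makes calcium harder to remove, when the reverse may be true. A convergence filter is no protection, since frozen windows can pass it.

Put a mobility stage ahead of the fitting. Have it take the final microsecond of every window, calculate the average root mean square fluctuation of the lipid A phosphates, and draw separate time-averaged lateral maps of calcium, core sugars and headgroup water. Use an unbiased, peptide-free film of each size as the reference. Flag windows where fluctuations fall and the maps become speckled, and inspect the water maps around each onset yourself.

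Fit labels only over a calcium range that is mobile at every loading being compared. That's a precaution and not a validated correction, so store the onset with each label. Where no common range survives, leave the stiffnesses out of the training set.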